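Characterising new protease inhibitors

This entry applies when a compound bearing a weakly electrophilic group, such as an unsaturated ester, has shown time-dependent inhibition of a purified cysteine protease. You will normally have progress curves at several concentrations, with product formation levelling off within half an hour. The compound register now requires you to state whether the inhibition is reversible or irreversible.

1. **Preincubate for both 1 hour and 12 hours.** Use excess inhibitor, for example 500 nM with 100 nM enzyme. Never drop the long incubation because the curves flattened early. Tight binding can silence the enzyme hours before a permanent bond forms, so even five half-lives taken from progress curves may leave an inactivator looking reversible.

2. **Age a vehicle control for each duration.** A protease can lose a sizeable share of its activity overnight, and a fresh control would credit that loss to your compound. Confirm that both enzyme and compound survive the wait.

3. **Include known reversible and irreversible inhibitors at both times.** They show how each behaviour looks under your conditions.

4. **Dilute 100-fold into substrate at about five times Km.** Dilution and competing substrate both discourage rebinding.

5. **Calculate recovery from the final rate, since dissociation takes time.** Fit curved traces of product P against time t to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, with initial rate vᵢ, final rate vₛ and recovery rate constant k. Then R = vₛ/v(aged control).

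6. **Classify by comparing the two times.** Enter "irreversible on this timescale" if R is negligible at both, "provisionally slow irreversible" if it falls towards zero, and "reversible over the period tested" if it stays substantial and steady. Recovery after a short incubation alone is entered as "undetermined".

7. **Add times if R is still falling.** The 12-hour figure rests on limited evidence. Assuming first-order loss, the slope of ln R against preincubation time estimates the wait.

8. **Verify low recovery, because reversible compounds can also produce it.** Look for upward curvature, then remove free inhibitor and check by native mass spectrometry for an adduct that withstands high collision energy.

9. **Record the enzyme and preincubation times.** Neither a related enzyme nor a close analogue can be assumed to behave alike.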